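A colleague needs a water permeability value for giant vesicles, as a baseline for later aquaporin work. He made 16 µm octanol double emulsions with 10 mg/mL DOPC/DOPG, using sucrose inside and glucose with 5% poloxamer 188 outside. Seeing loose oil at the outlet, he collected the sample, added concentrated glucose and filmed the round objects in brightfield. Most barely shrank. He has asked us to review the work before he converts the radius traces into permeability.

Establish that those objects are intact vesicles before fitting anything. He should repeat a small batch with calcein inside and a fluorescent membrane label, then count filled rings. In glycerol-free solutions like his, 5% poloxamer can destroy vesicles as the octanol withdraws. Loose oil appears either way and stands out in brightfield, so he may have tracked oil drops. Only a check will tell, because some labs succeed routinely at 5% and others lose almost everything, for untested reasons.

If filled, cap-free rings are plentiful, he can keep the formulation. If they are scarce and the background glows, I recommend the following.

1. Above all, cut poloxamer to 0.1% w/v outside and use 0.02% inside, in salt-free 0.5 M glucose and 0.5 M sucrose respectively.
2. Dissolve 2:1 DOPG:DOPC at 25 mg/mL in octanol. Less charge demands more lipid.
3. Confine the droplets at a diameter-to-height ratio near 1.2, which makes his channel about 13 µm high.
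4. Set total flow divided by cross-section to roughly 1 mm/s, or 28 µL/h at a width of 600 µm. Fast flow hinders separation.
5. Give droplets about 30 seconds on the chip. Separation time, the distance to full conversion divided by speed, should be around 10 seconds or less.
6. Remove lingering oil pockets at 2,000 × g for one minute. This can roughly double the size spread, and hard spins break vesicles.

Lasting caps call for revisiting steps 2–6. If salty aquaporin buffers later stall separation, he can try POPC with about 20% cholesterol and 30% anionic lipid, swap about 60% of the POPC for DPPC, and centrifuge. That membrane would need its own baseline.

These values reflect a single setup and few lipids, so he should verify dye retention again. After confirming single bilayers through α-hemolysin calcein release against an untreated sample, he can record new shrinkage traces and fit those.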